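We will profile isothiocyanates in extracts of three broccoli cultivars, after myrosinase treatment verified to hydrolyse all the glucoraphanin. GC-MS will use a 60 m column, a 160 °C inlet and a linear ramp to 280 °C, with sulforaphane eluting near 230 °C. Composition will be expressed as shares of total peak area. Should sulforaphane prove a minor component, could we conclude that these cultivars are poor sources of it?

Incomplete release from the precursor is the first thing most readers will suspect, and your hydrolysis check disposes of it. Less obvious is the long exposure of a sensitive molecule to harsh conditions before anyone identifies it. Conditions chosen for one purpose can drive a second reaction, shrinking the wanted species and adding related ones. Chemists stripping ethyl groups from a phosphonate, for example, can lose product when the liberated ethyl bromide reacts with an amine on the same molecule.

In your method the column is the reaction flask. With elution near 230 °C, much of the sulforaphane becomes 3-butenyl isothiocyanate, however cool the inlet. Its share will be understated, and you could reject a good cultivar. Finding little at the product's normal retention time would be no defence, because material formed inside the column spreads into a broad hump just before sulforaphane.

I recommend a 30 m 5%-phenyl column with helium at 1.5 mL/min. Stop the ramp at 150 °C for 14 minutes, longer if sulforaphane has not fully emerged, and bake out at 280 °C afterwards. Return the inlet to 225 °C with a 20:1 split, which costs under 1%, and run the transfer line at 250–290 °C. Then show a complete m/z 113 trace from pure sulforaphane, with no hump and an early peak below 1% of the two compounds' combined area, before judging any cultivar.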